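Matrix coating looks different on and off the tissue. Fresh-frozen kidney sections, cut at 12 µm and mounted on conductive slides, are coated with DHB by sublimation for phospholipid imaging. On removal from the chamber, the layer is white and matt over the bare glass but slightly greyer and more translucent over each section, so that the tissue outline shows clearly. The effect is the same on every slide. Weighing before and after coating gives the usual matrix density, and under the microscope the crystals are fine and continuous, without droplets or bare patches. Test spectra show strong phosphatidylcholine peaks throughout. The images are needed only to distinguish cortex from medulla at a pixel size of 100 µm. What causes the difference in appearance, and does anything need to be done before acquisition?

The difference is normal, and nothing needs correcting before acquisition. Sublimed DHB commonly looks different over tissue, and the checks that matter have all been passed: the usual density, fine continuous crystals and strong phosphatidylcholine signals throughout.

The appearance comes from how the layer grows and scatters light. DHB nucleates differently on a lipid-rich section than on the bare conductive coating, so crystal size and packing differ even when a similar amount lands on each. On glass, many tiny crystal faces and air gaps scatter light strongly and look white. On tissue, closer contact with the underlying surface probably reduces that scattering, making the layer greyer and more translucent. Seeing the same effect on every slide fits this explanation.

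There is no reason to add matrix to make the sections white, since an overly thick coat can reduce signal. Recrystallising with humidity is also unnecessary when the peaks are already strong. The crystals are far smaller than a 100 µm pixel, which will comfortably resolve cortex from medulla.

Go ahead with the settings used for the test spectra, in positive mode over roughly m/z 400 to 1000, after the usual calibration. The visible outline makes the measurement regions easy to draw. Include a narrow margin of bare matrix to identify background peaks, but set the laser energy on tissue and exclude the margin when normalising or segmenting. A few individual lipid images or a simple segmentation should separate the two regions.

Run the slides the same day if possible, because DHB slowly sublimes in a vacuum source and lipids degrade at room temperature. Any that must wait can be sealed with desiccant at −80 °C and brought to room temperature before opening, so that condensation does not spoil the coating.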